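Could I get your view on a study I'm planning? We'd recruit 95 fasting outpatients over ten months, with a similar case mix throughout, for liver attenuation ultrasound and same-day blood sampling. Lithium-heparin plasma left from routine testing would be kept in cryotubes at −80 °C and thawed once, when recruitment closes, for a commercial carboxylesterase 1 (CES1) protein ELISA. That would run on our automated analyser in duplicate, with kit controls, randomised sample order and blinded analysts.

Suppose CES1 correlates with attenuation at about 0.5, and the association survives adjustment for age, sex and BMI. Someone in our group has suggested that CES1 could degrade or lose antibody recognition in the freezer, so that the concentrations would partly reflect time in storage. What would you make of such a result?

I'd start with what a sandwich ELISA relies on. Such kits are generally calibrated with recombinant protein and validated on serum or plasma, often frozen. They need the protein to remain soluble with its epitopes intact, but they don't need it to remain catalytically active. Plasma sealed in cryotubes at −80 °C and thawed once should meet those conditions, provided the kit accepts heparin. Proteolysis is essentially arrested, and the single thaw is shared by every sample.

Could CES1 still lose some recognition over ten months? I can't exclude it, so I ask what that would have to do to produce a correlation of 0.5. Storage time would need to influence CES1 strongly and also track liver attenuation. Even if it correlated at 0.7 with each, it would only just generate the result. Here, attenuation is measured on the day of sampling and the case mix is steady, so older samples should come from livers much like those behind the newer ones. Any loss would add scatter and tend to weaken the correlation. Randomised assay order also keeps plate drift from lining up with liver fat.

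I would therefore read the result as a real, moderate association between circulating CES1 and ultrasound-estimated liver fat, beyond what age, sex and BMI explain. Storage is an unlikely explanation, and I'd keep the design. Adding storage duration to the regression would answer your colleague at no cost, and I'd expect the estimate to barely move. The result would not establish that CES1 causes fat accumulation or is accurate enough for diagnosis.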